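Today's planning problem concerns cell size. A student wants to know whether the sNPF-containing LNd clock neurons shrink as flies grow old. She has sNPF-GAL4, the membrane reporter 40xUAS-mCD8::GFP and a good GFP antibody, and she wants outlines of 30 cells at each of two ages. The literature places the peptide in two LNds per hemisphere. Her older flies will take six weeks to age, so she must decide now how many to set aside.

Most of us would divide thirty by four cells per brain and age eight flies, plus spares. Six weeks later, we would have almost nothing to measure. A driver may capture only part of a gene's regulation, and sNPF-GAL4 rarely labels these clock neurons, even with this strong reporter and antibody staining. Expect about zero LNds or s-LNvs per hemisphere in females, and under half a cell of each in males.

So first, she should budget from counts for her own driver, reporter and sex. The figures I gave you are thinly supported, apply to one line and do not establish a true sex difference.

Second, she pilots males and females separately. She fixes around ZT20, twenty hours after lights-on, identifies the clock cells by Timeless and PDF staining, and then looks for GFP inside them. Labeled mushroom bodies tell her that the cross and stain worked.

Third, she calculates brains as k/(2rf). Here k is cells wanted, r is positives per hemisphere and f is the fraction of hemispheres that are countable. Suppose r is 0.2 and f is 0.75. Thirty cells then cost one hundred brains per age.

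Fourth, if r is near zero, she changes drivers or settles for bounding the frequency. With no positives in n brains, the 95 percent upper limit on the fraction of brains with labeling is 1 − 0.05^(1/n), about 26 percent for ten. She reports animals, hemispheres, identified cells and positive cells.

Fifth, should she add a GAL80 repressor, she tests it against a driver that reliably labels the target cells, because losing an already rare signal says little.

Finally, a dark cell may still contain peptide, or enough effector to function. But if she later links behavior to these cells, she must consider other neurons that both driver and repressor reach.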